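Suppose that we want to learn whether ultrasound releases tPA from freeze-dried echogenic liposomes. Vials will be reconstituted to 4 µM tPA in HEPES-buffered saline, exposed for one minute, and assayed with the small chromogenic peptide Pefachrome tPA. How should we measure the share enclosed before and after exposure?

Any design that equates new activity with release assumes that confined enzyme is silent. Yet suppression often leaves a substantial remainder. A chloride channel mutant whose slow gate is supposedly disabled still closes that gate often enough to distort measurements of its fast one.

Here the membrane is the incomplete restraint. Enclosed tPA can cleave small peptides, so comparing intact with lysed samples could count it as already outside and hide its release. Laboratories differ on this, so check your preparation.

Use the protein inhibitor PAI-1, from which enclosed tPA is shielded. Incubate each sample with a fourfold molar excess for five minutes, and divide the surviving rate by the uninhibited rate. This apparent failure of inhibition measures enclosure. Confirm that adding 0.5% Triton first nearly abolishes it, and that Triton alone adds little beyond its effect on free tPA, since otherwise the ratio reads low.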